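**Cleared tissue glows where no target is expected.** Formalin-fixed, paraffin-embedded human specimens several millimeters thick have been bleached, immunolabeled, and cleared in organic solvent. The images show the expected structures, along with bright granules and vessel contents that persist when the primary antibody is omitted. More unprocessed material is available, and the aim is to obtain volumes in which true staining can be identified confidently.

The likely sources are lipofuscin and blood, which often survive peroxide. **Treat new blocks with copper sulfate before immunolabeling.** Borrowing the thin-section habit of quenching last suppresses real staining as well, so contrast may not improve. Copper probably affects bound fluorophores, though this is unproven. Early treatment keeps pigment dim throughout the following weeks.

Use gentle agitation and room temperature except where noted.

1. Remove the wax and rehydrate. Take the tissue through graded tetrahydrofuran (THF), leave it overnight in 2:1 dichloromethane:THF, and rehydrate again. Alcohol processing risks opaque blocks.
2. Bleach for 20 hours in the dark at 4°C in 28% hydrogen peroxide with 4% THF. Wash in two changes of PBS, an hour each.
3. Quench for three hours in the dark with 10 mM copper sulfate in 50 mM ammonium acetate, pH 5.
4. Repeat the two PBS washes, then wash overnight.
5. For antibodies that perform poorly in a pilot, use 10–30% formic acid for three hours and wash. Avoid heated citrate and Tris-EDTA, which can ruin the specimen.
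6. Permeabilize, block, and stain at 37°C, allowing up to four weeks. Spread out the antibody to limit rim staining. Four 1:800 additions, half a week apart, give 1:200 over two weeks.
7. Wash, then pass through THF to dehydrate, dichloromethane to delipidate, and dibenzyl ether to clear.

Support for this sequence is qualitative, and not every lab sees the same benefit. Compare matched pretreated and untreated pieces, each with no-primary controls, under the same imaging conditions. At both surface and core, background should decrease while background-subtracted staining is preserved.

If your only material is already labeled, try copper on a spare piece first. Expect weaker staining, and do not rely on washing to reverse it.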